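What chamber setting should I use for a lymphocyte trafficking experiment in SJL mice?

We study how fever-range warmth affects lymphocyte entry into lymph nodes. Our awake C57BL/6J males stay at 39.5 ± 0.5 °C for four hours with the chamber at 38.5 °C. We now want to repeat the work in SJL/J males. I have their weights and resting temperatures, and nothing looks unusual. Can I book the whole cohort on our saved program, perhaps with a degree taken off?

The temperature you record arises from a balance between the heat a mouse makes and the heat it sheds. The animal levels off above the surrounding air, so body temperature = chamber temperature + a gap.

That gap depends on strain, and the required setting can shift by about 5 °C. C58/J mice hold 39.5 °C in a 33.5 °C chamber and exceed 40 °C at your setting, even though they rest cooler than C57BL/6J. Neither your baselines nor a one-degree reduction can therefore assure you of safety. I don't know the SJL/J setting, so find it from below, agreeing these precautionary limits with your veterinarian.

1. Implant temperature transponders in two or three pilot mice at least three days beforehand.
2. **Start several degrees below your saved program, at about 33.5 °C.** This matters most.
3. Read every five minutes until temperatures stabilize, then at least every twenty minutes.
4. Add 0.5–1 °C only once the mice have levelled off below target. Turn the chamber down when the hottest nears 40 °C.
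5. Take out and cool any animal that reaches 40.5 °C or appears distressed.
6. Adopt the setting when each mouse stays in range for the whole session.

Keep humidity around 30%, and give 0.5 ml of saline at zero, two and four hours, to unheated controls as well. To avoid rebound hypothermia, finish with twenty minutes each at 32 °C, 28 °C, 23 °C and room temperature. Any behavioural tests should wait until temperature is back at baseline and the burst of grooming has ended.

Compare the strains at equal body temperature and report both settings. The figures I quoted rest on subcutaneous readings in young adult males from one laboratory, so repeat the pilot if you change chamber, humidity, sex or age. They do not cover anaesthesia or contact heating.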